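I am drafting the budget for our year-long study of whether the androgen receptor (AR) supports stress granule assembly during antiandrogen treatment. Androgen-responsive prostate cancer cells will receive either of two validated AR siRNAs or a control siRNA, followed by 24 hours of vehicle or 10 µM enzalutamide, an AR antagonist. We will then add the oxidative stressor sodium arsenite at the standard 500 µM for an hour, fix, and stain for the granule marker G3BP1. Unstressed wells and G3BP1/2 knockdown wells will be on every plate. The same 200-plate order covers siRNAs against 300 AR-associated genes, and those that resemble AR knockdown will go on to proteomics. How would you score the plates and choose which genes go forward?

The natural score is the fraction of cells with granules, with genes ranked by resemblance to AR knockdown. That only works if AR knockdown gives a measurable phenotype, so let me see what might prevent one.

Off-target effects are reasonably covered for AR by two validated siRNAs, and the unstressed wells will reveal granules caused by transfection or drug alone. Enzalutamide could narrow the gap between control and AR knockdown, since both suppress the receptor, but the vehicle arm lets us see that. None of these calls for a redesign.

The arsenite bothers me more. From general knowledge of this assay, 500 µM for an hour drives granules in nearly every cell of many lines. Your hypothesis is that AR supports assembly, so its loss might delay granules or raise the stress needed to trigger them. Either effect could vanish at a saturating endpoint. Would the G3BP1/2 wells warn us? They would not, because they remove both the core scaffold and the stained marker. Every plate could pass quality control while AR knockdown looked normal, leaving us to select genes for resembling noise.

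Granule size and number might retain some information, but they also change with fusion and cell size, and I would not stake 200 plates on them. Saturation is a risk in your cells, not an established fact, and a few plates can settle it.

So I would budget a pilot and hold the main order until it reads out. Test roughly 50 to 500 µM arsenite at 30 and 60 minutes, using the control and both AR siRNAs, with and without enzalutamide. Choose a condition where about half the control cells respond and both AR siRNAs shift that fraction across independent transfections. If none exists, do not run a screen for AR resemblance.

If one does, score the granule-positive fraction per well against the same plate's controls, separately for vehicle and drug. Send to proteomics the genes for which two independent siRNAs reproduce the AR pattern across both arms.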